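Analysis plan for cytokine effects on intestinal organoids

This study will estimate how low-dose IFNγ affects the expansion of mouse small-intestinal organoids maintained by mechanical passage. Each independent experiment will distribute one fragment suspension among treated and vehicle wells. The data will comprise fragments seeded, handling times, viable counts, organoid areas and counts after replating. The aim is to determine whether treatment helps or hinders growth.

The primary analysis will include only wells that recovered in cytokine-free medium for at least 90 minutes after disruption, with 24 hours scheduled for all. Immediate exposure reduces establishment of injured fragments and would be misread as growth inhibition. Because injury and cytokine interact, vehicle adjustment cannot remove this bias.

After a baseline count, wells will receive 0.25 ng/mL IFNγ or vehicle, refreshed after two days and withdrawn after four. Five days can deplete stem cells, although four is not a proven safe limit.

Day 6 area will represent growth, and number will represent establishment and survival. Cultures will be split equally on day 7. Relative growth will be the treated count divided by the vehicle count on day 10.

Because the timing evidence comes from a single laboratory, a pilot will include immediate and delayed dosing with matched vehicles. Establishment will equal viable organoids divided by fragments seeded. Loss confined to immediate dosing will be classed as injury-dependent toxicity. Loss after delayed dosing will prompt longer recovery or a lower dose.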